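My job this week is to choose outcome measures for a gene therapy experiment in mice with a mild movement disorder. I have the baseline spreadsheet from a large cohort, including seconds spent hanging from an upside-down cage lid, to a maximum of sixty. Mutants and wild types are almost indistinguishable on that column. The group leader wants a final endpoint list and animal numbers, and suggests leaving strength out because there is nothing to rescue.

Dropping strength assumes that weak mice would have fallen sooner. Yet a mutant can sit out the minute with its hind paws hooked and its tail coiled around a bar while a wild type clambers everywhere. My spreadsheet would show them as equal, however large the cohort. We could be discarding a sizeable, treatable deficit.

So I'll keep the endpoint provisionally and pilot two tests in untreated animals. On the lid, I'll film and score movement, hooking and tail wrapping. Then I'll use a 3 mm metal rod, spanning about 90 cm between posts, some 60 cm over padding. Each mouse gets three attempts capped at 60 seconds. I'll log falls, hind paw lifts and travel, crediting arrival at a post as success, and examine each attempt separately in case only controls improve.

This approach rests on one line, so I need to see that our practiced controls mostly succeed. If mutants dangle and drop, I'll calculate animal numbers from the rod data, allowing for partial rescue and unequal variances. I'll call the endpoint suspension performance, since coordination contributes too.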